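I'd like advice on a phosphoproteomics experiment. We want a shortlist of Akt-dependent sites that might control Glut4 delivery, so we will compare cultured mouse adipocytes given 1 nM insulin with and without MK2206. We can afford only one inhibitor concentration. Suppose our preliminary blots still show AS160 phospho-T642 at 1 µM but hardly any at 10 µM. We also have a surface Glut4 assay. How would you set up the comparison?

Settle the dose with your surface assay first, because excess inhibitor could put off-target sites on your shortlist. Under your conditions, MK2206 can stop Glut4 delivery while T642 remains partly phosphorylated, so that band does not justify 10 µM. Not every lab finds this, so titrate both readouts from 0.01 to 3 µM.

Find the lowest dose giving basal surface Glut4. Confirm that Akt2-W80A, resistant up to 1 µM, restores delivery there and leaves it unchanged without drug. Then prepare your mass spectrometry samples at that dose.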